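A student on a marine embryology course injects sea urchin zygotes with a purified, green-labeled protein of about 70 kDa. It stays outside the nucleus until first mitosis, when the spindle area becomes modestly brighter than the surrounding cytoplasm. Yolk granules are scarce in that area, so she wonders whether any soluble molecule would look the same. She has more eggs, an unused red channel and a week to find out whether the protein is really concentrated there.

**Question 1. Why is a dextran of matching size a risky reference?**

A reference must enter the area without concentrating in it. In C. elegans embryos, dextran builds up around the spindle after nuclear envelope breakdown, with similar timing across sizes. Polyethylene glycol (PEG) and free fluorescent proteins do not, so missing organelles cannot be assumed to explain the buildup. A reference enriched f-fold makes the answer f-fold too small, which could hide her modest signal completely. She should therefore choose by chemistry first and begin with PEG.

**Question 2. How should she make the measurement?**

She should obtain nonreactive, red-labeled PEG, trying 20–40 kDa because PEG is bulkier than a folded protein of equal mass. She injects it alone, lets it spread and confirms that intact nuclei exclude it. After breakdown, its spindle-to-cytoplasm ratio should settle near one. Free GFP in separate zygotes checks that final level, but not the timing, because GFP enters intact nuclei. A clear excess calls for another dye or polymer.

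Next she films protein and tracer together, aligns the movies on tracer entry and measures mean spindle intensity, S(t), with bright centrosomes masked. For each channel, N(t) = S(t)/B, where B is mean embryo intensity in early, uniform frames. If she lacks those frames, she uses concurrent cytoplasm for both channels. Once the tracer is steady, E(t) = N_protein(t)/N_PEG(t). She plots both N curves beside E and rechecks the tracer if the correction is large.

**Question 3. What may she conclude if E exceeds one?**

The protein is enriched beyond passive entry. Specific binding remains unproven, since even dextran can accumulate. The polymer contrast rests on limited worm evidence and has no known mechanism, while the PEG size and the division are reasoned choices. Sea urchins have open mitosis and may differ, so her conclusion depends on her own tracer controls.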